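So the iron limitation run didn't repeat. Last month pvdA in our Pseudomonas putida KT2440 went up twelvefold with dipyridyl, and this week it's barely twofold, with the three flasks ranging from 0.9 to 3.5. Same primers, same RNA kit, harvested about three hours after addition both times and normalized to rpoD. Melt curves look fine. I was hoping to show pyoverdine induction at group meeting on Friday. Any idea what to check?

My best bet is that iron status differed, either because the controls were already limited or the dipyridyl was weak.

1. Compare raw Cqs between runs. Earlier control pvdA suggests iron-poor medium or denser cultures, while later treated pvdA suggests weak chelation.
2. If rpoD shifts by more than a cycle at equal input, check RNA quality and no-RT controls, then remake the cDNA.
3. Repeat with fresh dipyridyl at last month's dose, one medium batch and plastic flasks, treating at OD600 0.3. Include a control with 50 µM ferric chloride.

For Friday, measure supernatant fluorescence (excitation 400 nm, emission 460 nm) per OD. Overnight cultures in King's B with and without iron, photographed under UV, make a good fallback. Present the twelvefold result as preliminary.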